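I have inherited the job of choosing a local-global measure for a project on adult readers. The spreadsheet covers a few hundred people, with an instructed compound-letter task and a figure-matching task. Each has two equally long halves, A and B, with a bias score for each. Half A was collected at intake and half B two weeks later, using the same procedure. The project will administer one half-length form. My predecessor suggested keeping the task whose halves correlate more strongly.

I first need to know what those halves share. When both come from one sitting, a temporary state can push them in the same direction. An instructed task can then look excellent and still repeat poorly, losing to a matching task that seemed noisier.

These halves were collected two weeks apart. Their correlation is already a retest correlation, reflecting both trial noise and change between days. Any difference in stability between the tasks is included, so my predecessor's comparison is the right one.

I will make the usual accuracy checks, plot A against B for each task, and compute the two correlations. Then I will bootstrap people, keeping all their scores together, to get an interval on the difference. If one task is clearly ahead, I will recommend it.

The project will use a form as long as one half, so no length correction is needed. Nor will I discount for instability, which would count it twice. I will report the correlation as two-week reliability for that form.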